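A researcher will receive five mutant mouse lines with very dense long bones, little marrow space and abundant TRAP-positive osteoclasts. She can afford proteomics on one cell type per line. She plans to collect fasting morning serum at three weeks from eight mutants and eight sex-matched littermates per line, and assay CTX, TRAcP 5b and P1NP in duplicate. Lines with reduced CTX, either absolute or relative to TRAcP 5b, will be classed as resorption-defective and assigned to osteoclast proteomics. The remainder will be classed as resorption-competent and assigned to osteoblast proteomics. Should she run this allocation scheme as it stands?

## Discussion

What would I normally expect? Dense bones, little marrow and plentiful osteoclasts suggest cells that form but resorb poorly. CTX reports collagen breakdown, and TRAcP 5b roughly tracks osteoclast number. So CTX, or at least its ratio to TRAcP 5b, should fall.

Could noise hide that? Fasting, littermates and duplicate assays deal with much of it. Could many weak osteoclasts add up to normal CTX? Yes, but the ratio should catch that case.

Could a defective line escape both tests? It would need CTX to rise along with osteoclast number despite poor bone removal. Is there a way? The mouse assay detects a collagen telopeptide sequence, and its release does not prove that mineralized bone was properly excavated. When cathepsin K is missing, for example, osteoclasts still dissolve mineral and expose collagen. Matrix metalloproteinases and other cathepsins can then partly digest it, potentially releasing fragments that the assay recognizes. These mice also have extra bone surface, and at three weeks growth drives heavy collagen turnover. CTX could therefore be normal or high, with no clear fall in the ratio across eight animals.

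So which better explains a line with unreduced CTX, misleading serum or overactive osteoblasts? Excess formation can make dense bone. But crowded marrow spaces with abundant osteoclasts fit failed resorption better. Would P1NP settle it? Probably not, because nonresorbing osteoclasts can still stimulate formation. I cannot say that any of these five lines will be misclassified. I do think a line landing in the osteoblast group would have a substantial chance of being there wrongly, wasting its only proteomics run.

She should not run the allocation as it stands. Reduced CTX or a reduced ratio can send a line to osteoclast proteomics. For the remainder, she should first culture osteoclasts on bone slices and measure pit depth and resorbed volume per cell against littermates. Only lines that resorb normally should go to osteoblast proteomics.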